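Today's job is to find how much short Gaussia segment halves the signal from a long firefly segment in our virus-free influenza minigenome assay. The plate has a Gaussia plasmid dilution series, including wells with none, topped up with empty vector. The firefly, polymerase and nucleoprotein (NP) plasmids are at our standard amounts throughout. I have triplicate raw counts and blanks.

I would be wary if someone had increased polymerase without NP, since that can reduce output, particularly from the long segment, while making the normalised ratio look better. On this plate neither dose changes, and I am reading firefly output directly, so the ordinary titration analysis applies. I will subtract the blanks, divide each firefly reading by the mean of the wells without Gaussia, and plot that fraction against Gaussia plasmid dose. The dose at which the curve crosses 0.5 is my answer, provided the series spans that point.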